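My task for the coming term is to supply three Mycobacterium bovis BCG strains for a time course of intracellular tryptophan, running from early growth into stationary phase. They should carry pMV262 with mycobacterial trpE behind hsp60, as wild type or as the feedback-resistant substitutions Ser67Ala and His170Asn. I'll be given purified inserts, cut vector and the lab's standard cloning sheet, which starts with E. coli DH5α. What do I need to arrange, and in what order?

I need competent BCG before anything else, because the standard sheet will only get me one of my three plasmids. Wild-type trpE clones in DH5α under this always-on promoter, but Ser67Ala and His170Asn in pMV262 consistently do not. My guess is that anthranilate synthase running without tryptophan inhibition hurts E. coli. I don't need to settle that, since putting the ligations straight into BCG produces correct clones of both variants.

While the BCG grows, I can build and sequence the wild-type plasmid through DH5α. It will then be ready to electroporate alongside the others.

Empty vector would be an annoying thing to discover after weeks of incubation. To reduce self-ligation, I'll give the cut vector 30 minutes with 0.5 µL alkaline phosphatase and clean it up before adding inserts and ligase.

Ligation buffer brings salt, so I'll desalt both variant reactions to avoid arcing. For the pulse I'll start from the conventional conditions, which are a 0.2 cm cuvette, 2.5 kV, 25 µF and 1,000 Ω. The cells then go into antibiotic-free broth to recover.

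Without a dependable efficiency figure for this route, plating just an aliquot would be a gamble. I'll pour enough 7H11 with 25 µg/mL kanamycin to take every cell, and reserve three weeks of incubator space at 37°C.

The screen needs some thought too. Two primers inside trpE could amplify BCG's chromosomal copy whatever the plasmid contains. I'll pair a vector primer with an insert primer at each junction for colony PCR, then check positives by restriction digestion and sequencing. The reads must show the intended substitution before I hand anything over.

Today I'll inoculate the BCG and order the junction primers. The variant ligations will wait for those cells.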